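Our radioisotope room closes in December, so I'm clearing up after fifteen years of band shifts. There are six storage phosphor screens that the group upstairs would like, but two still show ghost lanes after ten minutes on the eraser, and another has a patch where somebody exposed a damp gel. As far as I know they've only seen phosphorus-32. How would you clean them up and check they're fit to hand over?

The ghosts probably just need longer erasing, but the damp patch may be contamination or permanent water damage.

1. Survey all six screens and cassettes with a Geiger counter.
2. Wipe with intensifying screen cleaner on a lint-free cloth, monitor the wipes and dry thoroughly.
3. Erase for 30 to 60 minutes and scan.
4. Store dark overnight and rescan. Returning signal suggests contamination, although deep ghosts can reappear faintly and fade with repeated erasing.
5. While you still have isotope, expose the patch to a uniform source. If it reads low, mark it or retire the screen.

Phosphorus-32 halves every 14 days, so contamination that is unchanged a fortnight later is something longer lived. Get radiation safety's clearance, and send the blank scans upstairs with the screens.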